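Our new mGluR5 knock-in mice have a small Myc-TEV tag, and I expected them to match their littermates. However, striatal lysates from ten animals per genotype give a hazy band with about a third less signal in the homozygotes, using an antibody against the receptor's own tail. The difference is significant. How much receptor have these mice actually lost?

A band's intensity reflects both how much protein is present and how well that form is detected. Small tags can smear and weaken bands, so your mice may have lost none.

Prepare lysates without SDS, heat or cysteine-alkylating inhibitors, and incubate both genotypes with and without TEV until the treated receptor loses Myc. Blot all four conditions together with your tail antibody, checking that wild-type signal is unchanged. Divide the knock-in mean by the wild-type mean using the loading-normalized, digested lanes. A value near one indicates a detection artifact, while a low value suggests real loss. Confirm by immunostaining.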